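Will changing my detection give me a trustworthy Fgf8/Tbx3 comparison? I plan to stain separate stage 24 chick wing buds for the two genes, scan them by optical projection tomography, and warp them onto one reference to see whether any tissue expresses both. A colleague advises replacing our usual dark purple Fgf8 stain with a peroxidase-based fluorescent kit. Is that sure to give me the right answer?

Yes, expect a tighter map, but you will still need sections. After warping, dark NBT/BCIP signal for Fgf8 spills from the ridge into mesenchyme, creating false overlap. Fluorescent tyramide maps show markedly less overlap with Tbx3, though embryo stage may account for some of that gain. Even these maps cannot reliably separate touching layers.

Fix without glutaraldehyde, then use peroxidase-linked anti-DIG and Alexa Fluor 568 tyramide, scaling up the kit volumes for whole embryos. Wherever overlap remains at the ridge, hybridise sections, and claim coexpression only if they confirm it.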